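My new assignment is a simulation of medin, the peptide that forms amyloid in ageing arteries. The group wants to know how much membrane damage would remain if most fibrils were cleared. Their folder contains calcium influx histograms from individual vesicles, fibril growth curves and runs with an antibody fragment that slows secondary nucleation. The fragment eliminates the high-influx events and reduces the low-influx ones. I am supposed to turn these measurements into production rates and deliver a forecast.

I must establish each population's origin independently of the fragment before assigning any rates. Eliminating activity is more than I would expect from slowing secondary nucleation. The fragment might neutralise a primary product while only partly reducing the secondary one. If I coded everything it removes as fibril-dependent, my simulation could promise protection that clearance would never deliver.

I need time courses from early lag through plateau at several monomer concentrations, with inhibited runs compared at their own half-times.

To separate the populations, I will normalise reference histograms A and B from times when each dominates, then fit H(n,t) = a(t)A(n) + b(t)B(n). Here n is ions per event, and a and b count events. I want patternless residuals and shapes that hold when samples are diluted until 10–20% of vesicles respond.

For each population's abundance O, I will fit dO/dt = k₁m^p + k₂m^q·M − k₃O across all concentrations. The fibril curves constrain free monomer m and fibril mass M, while p and q are reaction orders. The earliest points deserve most attention, because a model dominated by k₂ will underpredict a primary product there.

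Then I will request three experiments. Adding about 2% seeds should largely remove the lag and favour whichever population is secondary. A chemically unrelated secondary-nucleation inhibitor should selectively lower that same population. Adding the fragment to preformed aggregates containing both populations, and counting each, will reveal any silencing after formation, though it cannot prove binding or disassembly.

If everything points to a primary origin for the high-influx events, their production belongs mainly in the k₁ term and will continue after clearance. If it points to a secondary origin, clearance should reduce them. Until the tests agree, I will mark both origin and forecast as unresolved.

This reasoning comes from recombinant Aβ42 with synthetic vesicles, so those medin controls are essential. My forecast will cover only oligomers active in this assay.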